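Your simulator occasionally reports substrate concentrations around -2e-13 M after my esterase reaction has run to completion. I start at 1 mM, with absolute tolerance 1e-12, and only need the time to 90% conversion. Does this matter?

No, it doesn't matter for your result. A value of -2e-13 M is smaller in magnitude than your absolute tolerance of 1e-12 M, so the solver is treating it as zero to within the accuracy you requested. Small undershoots like this are normal once a substrate is exhausted.

Your 90% conversion point comes earlier, when 0.1 mM remains, which is eight orders of magnitude above that tolerance. You can keep your settings, and there's no need to force concentrations to stay positive.

Just read off the time at which substrate crosses 1e-4 M, using event detection or interpolating between closely spaced output points, since taking the nearest point on a coarse grid would cost you far more accuracy.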